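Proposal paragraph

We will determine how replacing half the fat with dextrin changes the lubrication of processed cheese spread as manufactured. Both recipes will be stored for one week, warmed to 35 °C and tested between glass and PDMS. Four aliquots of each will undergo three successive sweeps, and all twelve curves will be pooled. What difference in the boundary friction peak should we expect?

Review

Two thirds of these curves will come from material that has already been through the instrument. Wherever taking a reading leaves a lasting change, pooling confuses the original property with susceptibility to that change.

These recipes are likely to differ in susceptibility. Full-fat spreads tend to lose peak friction on repeated sliding, probably because the emulsion breaks and leaves a greasy coating, whereas dextrin-rich spreads change little. I expect pooling to pull the full-fat peak down further. If that peak starts higher, the gap will shrink, and if it starts lower, the gap will widen. Neither the starting difference nor the size of this error can be predicted from the proposal, and you would attribute both to the product as manufactured.

Please build each Stribeck curve from the four first sweeps alone, using fresh aliquots with equal resting times and no running-in with spread present. Give standard deviations across aliquots, and compare the recipes at the boundary peak and at speeds chosen beforehand. Plot the mean second and third sweeps separately, and report each aliquot's proportional loss of peak friction from sweep one to three as a measure of shear stability.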